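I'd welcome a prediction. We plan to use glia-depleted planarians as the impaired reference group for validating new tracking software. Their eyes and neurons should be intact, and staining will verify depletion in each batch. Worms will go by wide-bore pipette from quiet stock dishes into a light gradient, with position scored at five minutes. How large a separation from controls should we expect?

Failed knockdown would be most people's first concern, and your staining covers it. Notice, though, that you are counting on a defect to show itself under the mildest possible handling. What provides endurance seldom looks useful until there is something to endure. In organoid culture, a dilute gel performs well in a gel-only test of vessel growth, but its droplets break once they are transferred and shaken.

Your rested worms are like that gel before anyone moves it. Expect them to reach the dark within two or three minutes, just behind controls. At five minutes there may be no separation, and you could reject perfectly good software.

To obtain an impaired group, record a baseline, then shake both groups for 20 minutes at 50 to 100 rpm with an LED lamp 25 to 30 centimeters away. Retest at once, scoring every minute. Controls tolerate this, while depleted worms are delayed or never arrive, perhaps because they clear transmitters poorly. Validate the software on those paired recordings, and don't substitute a few seconds of vibration.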